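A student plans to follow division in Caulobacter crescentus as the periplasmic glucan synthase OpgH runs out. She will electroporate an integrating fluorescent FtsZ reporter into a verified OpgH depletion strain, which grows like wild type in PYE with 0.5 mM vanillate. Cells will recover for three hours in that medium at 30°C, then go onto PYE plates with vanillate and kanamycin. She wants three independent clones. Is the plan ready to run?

Notice that the medium has been judged on one task and assigned to another. An established culture has only to keep dividing, whereas a transformant must survive a shock, repair itself and found a colony under selection. A weakness that is invisible in the first case can be fatal in the second.

Here the candidate weakness is the envelope. Periplasmic glucans protect it at low osmolarity, PYE is a dilute medium, and induced OpgH probably covers steady growth better than it covers transformation. The student may recover nothing and wrongly blame a toxic FtsZ fusion.

The plan therefore needs a change. Although the osmotic explanation is unproven, derivatives of OpgH depletion strains can fail to arise in PYE and should be built in M2G minimal medium. She should use M2G with 0.5 mM vanillate for the starting culture, recovery, selection and patching, allowing three to five days per plating at 30°C. Once the reporter clones are verified, she can return them to PYE with vanillate.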